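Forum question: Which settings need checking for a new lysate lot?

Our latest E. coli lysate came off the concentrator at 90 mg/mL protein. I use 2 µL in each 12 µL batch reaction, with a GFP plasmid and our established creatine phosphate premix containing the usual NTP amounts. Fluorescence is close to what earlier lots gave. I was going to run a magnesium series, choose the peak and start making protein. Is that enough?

Best answer: Yes, go ahead. Standard NTP levels become a problem when extract protein in the assembled reaction is well above 10–20 mg/mL. There the optimum moves upward, and two to three times the NTPs may be needed to recover yield. Your lysate is diluted sixfold, giving 90 × 2/12 = 15 mg/mL, which is squarely in the ordinary range. The strength of the stock does not change that. Keep the established premix, since doubling or tripling NTPs could inhibit this reaction. Run your magnesium series with replicates and a no-DNA blank, and use the peak.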